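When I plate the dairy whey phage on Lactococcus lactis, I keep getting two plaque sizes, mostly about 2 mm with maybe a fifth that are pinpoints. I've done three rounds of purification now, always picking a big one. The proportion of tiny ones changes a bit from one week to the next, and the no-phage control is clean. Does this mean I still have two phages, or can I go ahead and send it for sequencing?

You most likely have one phage, and I would go ahead with sequencing. A second phage is unlikely to survive three rounds of picking well-isolated plaques, and a fraction that drifts from week to week suggests a plating effect.

While you grow the lysate, pick two or three plaques of each size and replate them separately on the same day, with the same culture and media. The results will separate these explanations, likeliest first:

- If both sizes give the same mixture again, you are probably seeing uneven adsorption, since particles that find a cell late make smaller plaques. Preincubating phage and cells for 10 to 15 minutes with 10 mM calcium chloride should narrow the spread. For a direct check, spin down the infected cells and discard the free phage before plating, which should remove most pinpoints.
- If small plaques give only small ones while large ones keep giving both, the phage may be throwing off a variant. Keep passages to a minimum, save both types and sequence them separately.
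- If each size breeds true, you were carrying two phages or stable variants. Purify each twice more from plates with only a few dozen plaques, since phage diffuses beyond the visible edge.

If the pinpoints are too small to pick or score, use a thinner, softer overlay of about 0.4% and add 0.5% glycine to the medium, which often enlarges lactococcal plaques.

For sequencing, grow the lysate from one isolated large plaque and save some as your reference stock. Treat it with DNase and RNase before opening the capsids to reduce host reads. One phage should assemble into a single genome with fairly even coverage, whereas a close variant will show up as mixed bases when you map the reads back. Should a second phage contig appear, compare it with your host's genome first, because many L. lactis strains carry prophages that can turn up in lysates without ever plaquing on the control.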